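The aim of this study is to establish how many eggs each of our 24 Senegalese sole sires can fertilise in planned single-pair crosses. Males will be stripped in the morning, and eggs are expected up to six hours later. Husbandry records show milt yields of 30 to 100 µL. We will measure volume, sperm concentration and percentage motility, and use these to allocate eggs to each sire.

Allocations depend on motile sperm surviving until eggs arrive, so collection is specified first. Urine cannot realistically be excluded from sole milt and appears to activate sperm prematurely. Diluting after dry collection would lower each sire's capacity, as would discarding contaminated drops.

Each syringe will therefore hold 120 µL of modified Leibovitz extender at its tip before stripping begins. All drops will enter it directly, with gentle mixing. Yield will be calculated as the final volume minus 120 µL, and extender will be brought to four times the yield. Samples will be kept at 4°C.

Motility will be scored in triplicate, 30 seconds after mixing 1 µL with 20 µL of seawater, at collection and again just before use because it declines within hours. We will report the proportion of samples still motile and the motility among those.

Capacity in viable eggs will equal diluted volume × diluted sperm concentration × latest motile fraction ÷ 1,600. That divisor rests on limited evidence from fresh gametes, so we will check fertilisation on a small egg batch using stored sperm.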